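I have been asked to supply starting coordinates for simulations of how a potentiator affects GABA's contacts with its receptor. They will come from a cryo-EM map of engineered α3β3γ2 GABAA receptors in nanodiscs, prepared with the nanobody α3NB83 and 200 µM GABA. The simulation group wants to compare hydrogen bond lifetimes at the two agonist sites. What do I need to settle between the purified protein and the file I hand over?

Any GABA I put in that file will be simulated as real, so the mixing order matters most. If α3NB83 reaches this receptor before GABA, the pocket of the β subunit it touches ends up closed with no visible GABA density, although the nanobody binds away from both pockets. With GABA first, both show density. Placing two ligands just because 200 µM is saturating could give my colleagues lifetimes for a pose I invented.

The nanobody probably tilts the β subunit and shuts loop C before GABA arrives. That is unproven, and bound but poorly resolved GABA remains possible, so I could not confidently hand over such a site as empty either.

My steps are these:

1. I will preincubate the receptor with 200 µM GABA, then add 5 to 7 µM nanobody, which still binds in this order.
2. I will list every subunit it contacts, however slightly, and look hardest at those subunits' pockets.
3. I will set a contour that shows strong GABA density at one site and view the other at that level.
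4. I will build only the ligands that have density. A closed loop C and a backbone matching a GABA-bound reference are insufficient, though missing density still allows low occupancy.

If the group also wants a nanobody-first structure, I will split one preparation into replicates of each order, with silent-binder and nonspecific-binding controls. I will measure radiolabeled GABA binding without washing, at the grid concentrations and times. Reproducibly lower nanobody-first binding, down to about half, would indicate real occupancy loss. Equal binding would send me back to map quality. If background forces me to use less GABA, I will stay near saturation, remembering that a deficit there may not apply to the grids.

For this handover, I will make the GABA-first complex and confirm each ligand before releasing the coordinates.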